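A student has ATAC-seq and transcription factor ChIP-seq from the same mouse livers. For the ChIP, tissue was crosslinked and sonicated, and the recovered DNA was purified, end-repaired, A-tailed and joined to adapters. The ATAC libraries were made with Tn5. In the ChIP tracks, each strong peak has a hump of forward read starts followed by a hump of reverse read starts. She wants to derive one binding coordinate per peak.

Most people would take the midpoint between the humps, and here that is right. It becomes unreliable when ChIP material is tagmented on beads, which puts both strands' starts on both sides. Her Tn5 touched only the ATAC samples, so the ChIP reads begin at sonication breaks.

Each specifically recovered fragment spans the site x. With roughly symmetric shearing, forward starts peak at x − d/2 and reverse starts at x + d/2, where d is the hump separation. Adding these gives x = (forward mode + reverse mode)/2. She can proceed as usual.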